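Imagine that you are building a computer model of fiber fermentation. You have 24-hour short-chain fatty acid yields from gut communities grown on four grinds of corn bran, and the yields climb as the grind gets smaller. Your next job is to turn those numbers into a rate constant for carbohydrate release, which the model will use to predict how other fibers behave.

Fit that constant now, and it may absorb something besides carbohydrate release. Even glass beads can nudge acid production upward, small beads more than large, and a day in 5% glucose need not erase that. So first grow your communities with inert beads matching your grinds, at several masses and with none. Give every tube the same sugar, because hungry cultures would hide the response. Estimate the bead effect within donors, then allow for it approximately, at comparable surface area, when fitting. Laboratories disagree about this effect, so measure it yourselves.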